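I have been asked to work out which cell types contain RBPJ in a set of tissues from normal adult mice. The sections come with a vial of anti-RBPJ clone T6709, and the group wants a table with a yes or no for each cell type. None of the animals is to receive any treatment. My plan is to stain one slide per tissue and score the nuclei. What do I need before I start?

The entries I have to be able to defend are the noes. Would this antibody show me the protein in an undisturbed cell? In resting adult mouse heart it barely stains, while a total-RBPJ antibody labels myocytes and their neighbours. After injury T6709 becomes strong, yet the total stain stays much the same. So I could write "no" beside a cell type that has RBPJ.

I can't tell from the heart how my other tissues will behave, and labs don't all get the same result. That means I need two neighbouring sections from each block, one for T6709 and one for a total-RBPJ antibody. Cell Signaling's rabbit monoclonal will do. I also need no-primary slides for background, and I'll ask around for knockout tissue to check specificity.

Where only the rabbit antibody gives specific nuclear staining, the entry is yes. T6709 stays in use only where it gives a clear, specific signal too. I'll order the rabbit antibody today and fill in the table after the paired run.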